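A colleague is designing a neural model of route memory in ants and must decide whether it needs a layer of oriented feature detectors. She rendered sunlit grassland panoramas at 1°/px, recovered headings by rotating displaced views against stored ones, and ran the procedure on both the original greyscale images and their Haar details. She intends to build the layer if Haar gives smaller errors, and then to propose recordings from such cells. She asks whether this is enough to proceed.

It is not yet enough, because her Haar step does two things at once. It extracts oriented features, and it reduces uniform sky to zero. Her greyscale images keep their bright sky, which probably forces the match onto nearby grass silhouettes that move sharply with displacement. Haar could win even if the model needed nothing more than sky suppression. At her resolution, suppressing the sky can reverse the result, leaving pixels ahead of wavelets and about as good as edges.

Before designing the layer, she should redo the comparison as follows.

1. Obtain a sky mask from the renderer, and examine it to be sure that sunlit ground is left out.
2. Zero those pixels in every stored and current greyscale view, keeping terrain intensities. After checking that skyline contrast has decreased, she should adopt this as the main control and list the original images next to it.
3. Compare both with Canny edges and first-level vertical Haar magnitudes at 0.5, 1, 2 and 4°/px, including horizontal details for coarse views.
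4. Record how far sideways the viewpoint can move before 10% of locations miss the heading by over 22.5°, and test whether different error limits give the same order.
5. Rerun with an added obstacle and with 5° and 10° of both pitch and roll.

If Haar outperforms only the original images, this task gives her no reason to prefer feature detectors to intensities with the sky removed. If it beats the control only at 0.5°/px, the benefit probably rests on fine distant texture, which she can locate by totalling magnitudes down each column. She must then ask whether her ant resolves such detail. An advantage under strong pitch would be a separate argument for the layer.

The expected rankings rest on limited simulation with the correct reference view supplied. She should confirm hers during full route following before planning recordings around it.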